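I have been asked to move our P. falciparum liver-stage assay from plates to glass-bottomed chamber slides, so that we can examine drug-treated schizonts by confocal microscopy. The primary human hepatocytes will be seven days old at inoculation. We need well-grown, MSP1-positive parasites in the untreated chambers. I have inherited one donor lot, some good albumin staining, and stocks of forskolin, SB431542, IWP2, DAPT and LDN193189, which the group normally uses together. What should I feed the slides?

Using all five would preserve differentiation, but I would probably get fewer, smaller schizonts than with B27 medium alone. Three of the ingredients help individually, and their benefits fail to carry into the full mixture, for reasons nobody has settled. Neither the albumin staining nor the ingredient list can choose my medium, so I need parasite measurements for each additive separately.

1. My base will be serum-free Williams' E plus B27. With conventional serum medium, the cells lose much of their permissiveness within two to five days. B27 buys about another week, which simply omitting serum would not.

2. My first candidate is 0.5 µM IWP2, since it improves size, DNA content and MSP1. Separate chambers will get 10 µM SB431542, mainly for counts and MSP1, or 5 µM DAPT, for counts and size. I expect nothing useful from forskolin or LDN193189.

3. I will begin dosing the day after seeding, replace the medium daily, and restore the additives after the three-hour inoculation. Going back to serum medium then would forfeit the IWP2 benefit.

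4. Any mixture must run beside the base and its strongest single ingredient, with one donor and one sporozoite batch. I will adopt it only if it surpasses both. That includes pairs, which are untested.

5. I will fix slides five and seven days after infection, as size differences will not show on day three. Counts, HSP70 area, DAPI and MSP1 each get their own column, along with host nuclei to reveal cell loss. I will aim for about 100 schizonts per chamber and compare medians over three or more independent experiments.

6. To check Wnt dependence, I will include 3 µM CHIR99021, which should shrink day-five schizonts while leaving counts unchanged.

The evidence against the full cocktail comes mostly from one strain and one time point, so I will give it a few chambers too. Direct effects of these compounds on the parasite also remain possible.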